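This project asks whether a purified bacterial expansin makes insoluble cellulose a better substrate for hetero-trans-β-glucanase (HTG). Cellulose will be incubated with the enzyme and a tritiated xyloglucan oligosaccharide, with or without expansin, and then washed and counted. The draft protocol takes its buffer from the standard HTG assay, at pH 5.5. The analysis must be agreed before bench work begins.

The inherited pH of 5.5 is the detail to change. It is HTG's optimum, yet stimulation by the expansin EXLX1 is negligible there, so an active protein could be declared inert. Stimulation is expected to be greatest at pH 4.5 and moderate at 6 and 6.8.

We will first run triplicates with and without expansin at all four values, verifying pH in complete mock mixtures. After subtracting inactive-HTG blanks, we will divide counts with expansin by counts with buffer. The main experiment will use the pH where this ratio is reproducibly largest and counts stand well clear of background, even if total incorporation is higher elsewhere.

Every reaction will contain 0.33 mg/ml bovine serum albumin (BSA). BSA appears to keep HTG from becoming immobilised on cellulose, a benefit that any added protein might otherwise supply. We will credit expansin only if stimulation grows with dose and survives extra BSA.

The pH pattern is unexplained and known for just one protein pair, so our own scan will decide the conditions.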